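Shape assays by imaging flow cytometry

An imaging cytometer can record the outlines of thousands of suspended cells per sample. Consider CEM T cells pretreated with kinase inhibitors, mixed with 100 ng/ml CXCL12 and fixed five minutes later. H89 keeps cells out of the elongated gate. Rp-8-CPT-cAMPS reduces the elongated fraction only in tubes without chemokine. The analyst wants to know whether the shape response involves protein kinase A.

Before attributing this pattern to H89's poor selectivity, rerun the tubes with 25–33 ng/ml CXCL12, leaving the antagonist concentration unchanged. Vehicle samples must still respond clearly, and each drug needs its own chemokine-free tube. Rp compounds compete with cAMP, so strong stimulation can overwhelm a block that holds under weaker stimulation. Although its receptor couples to Gi, CXCL12 quickly elevates cAMP in these cells, partly via calcium. Inhibition at the reduced dose supports PKA involvement. Direct evidence for this competition is lacking, so verify high-dose escape with a PKA biosensor.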